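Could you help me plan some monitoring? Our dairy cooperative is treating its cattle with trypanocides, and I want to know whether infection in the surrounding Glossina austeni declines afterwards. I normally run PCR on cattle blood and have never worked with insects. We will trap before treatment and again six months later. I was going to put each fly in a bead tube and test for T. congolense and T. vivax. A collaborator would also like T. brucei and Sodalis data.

The most important change is to extract only the head with its proboscis. A tsetse abdomen is partly a sample of the animals it has bitten. Trypanosome DNA from their blood reportedly remains there for up to eight days, but is gone from the head in 24 hours. With whole flies, cleaner cattle blood could look like a fall in fly infection.

Residue positivity is roughly the infected fraction of meals times the detection window, divided by the feeding interval. With 6% of meals infected and feeding every three days, that means up to 16% of abdomens but about 2% of heads.

1. Trap at the same sites in both rounds, and include untreated areas if possible to help account for season.
2. Collect straight into 95% ethanol to protect the wings. Record species and sex, and estimate age from wing fray.
3. Sever each head, keeping the proboscis, with an unused blade. Store the body separately.
4. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in about 60 µL.
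5. Run ITS1 PCR for trypanosomes and chromosomal haemolysin PCR for Sodalis. The same DNA serves your collaborator. T. brucei can show in several percent of heads, even though gland infections found by dissection are usually below 1%.
6. Verify negatives with a tsetse PCR, sequence a selection of positives, and check any apparent absence of Sodalis by qPCR.
7. Fit a separate logistic regression for each trypanosome, including round, Sodalis status, sex, age and a combined site-and-fly-species factor. Pooling populations can produce false associations.

Present head positivity as a stand-in for infection. It can reflect the past day's meal, misses midgut-only infections and does not demonstrate transmission. Dissect fresh flies if you need maturity.

The clearance times are preliminary, sensitivity against dissection is unknown, and more sensitive assays may see residue for longer. Testing some stored abdomens will show how much tissue choice affects your figures, although extra positives there may be either residue or immature infections.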